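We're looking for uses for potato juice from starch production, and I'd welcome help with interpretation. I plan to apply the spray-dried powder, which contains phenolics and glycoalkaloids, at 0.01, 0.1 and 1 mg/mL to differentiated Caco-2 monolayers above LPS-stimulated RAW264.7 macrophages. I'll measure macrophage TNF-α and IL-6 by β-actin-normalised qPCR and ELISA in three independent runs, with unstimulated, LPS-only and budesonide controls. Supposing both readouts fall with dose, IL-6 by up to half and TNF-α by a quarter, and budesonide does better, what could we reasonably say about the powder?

Toxicity deserves consideration because potato glycoalkaloids bind membrane cholesterol and can permeabilise cells. At a rough content of 1 to 2 mg per gram of powder, the top dose would supply about 1 to 2 µM, below or approaching the range where membrane damage usually becomes appreciable. That exposure falls on the Caco-2 layer, with the macrophages receiving only what crosses into the lower compartment. Moreover, losing macrophages would lower secreted cytokine but would not by itself lower cytokine mRNA relative to β-actin. Agreement between the two readouts therefore argues against simple killing, and the unequal falls in IL-6 and TNF-α are compatible with ordinary regulation. Sublethal stress or some epithelial leakage at the top dose remains possible, but is a less likely explanation for the whole response.

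The powder's other constituents also have side activities. Its proteins and phenolics could bind LPS or disturb an ELISA, but the monolayer separates most of this material from the LPS and the sampled medium, and ELISA interference would not lower mRNA. Salts and any spray-drying carrier add osmotic load, yet 1 mg/mL contributes at most a few tens of milliosmoles per litre even if it were all salt, and realistically much less. Potassium would rise by roughly a few millimolar on the apical side, which is unlikely to halve IL-6 underneath.

The reasonable reading is that the powder shows moderate, dose-dependent anti-inflammatory activity in this intestinal co-culture model, reducing IL-6 by up to half and TNF-α by a quarter, with a smaller effect than budesonide at the concentration tested. Transepithelial resistance and viability measurements at 1 mg/mL would support the further claim that this occurs across an intact barrier without toxicity. The results would not identify the active constituents, distinguish direct action on macrophages from signalling through the epithelium, or establish efficacy or safety when eaten, but they would justify fractionation and simulated digestion work.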